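A nanobody meant to carry one lipid anchor can run on a gel as though it carried three. The reducing agent that frees its attachment site probably opens an internal disulfide as well, offering extra places for lipid to bind. Briefer or colder reduction gives more of the intended product.

Microbiologists meet a similar reversal when inducing mutations with ultraviolet light. Some environmental bacteria respond strongly to a low dose and scarcely at all to a high one, probably because mutants die before being counted. These unrelated procedures both deliver less when driven too hard, however often they are repeated.

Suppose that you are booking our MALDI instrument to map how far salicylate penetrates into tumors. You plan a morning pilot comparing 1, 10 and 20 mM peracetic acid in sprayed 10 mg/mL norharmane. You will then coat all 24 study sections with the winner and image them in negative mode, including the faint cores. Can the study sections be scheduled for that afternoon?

That timetable commits every sample on the strength of a few scattered settings, when the best yield may lie between too little treatment and too much. Your upper two concentrations resemble the harsh reduction and the heavy exposure, as both give less signal than no additive. Retreating to the mildest is not enough here, however. The 1 mM spray would probably win while doing almost nothing, and cores that better preparation could reveal might appear empty.

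The useful range is a narrow one near 5 mM, where you can expect about twice the plain-matrix signal, probably owing partly to finer, more regular crystals. Book a separate session first for 0, 2, 3.5, 5 and 7 mM, each over three dried droplets of 1 mM salicylate on untreated tumor. Allow time for microscopy of the coated tissue. Schedule the study sections once you have an even, fine-grained coating and a gain larger than the spread among droplets.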